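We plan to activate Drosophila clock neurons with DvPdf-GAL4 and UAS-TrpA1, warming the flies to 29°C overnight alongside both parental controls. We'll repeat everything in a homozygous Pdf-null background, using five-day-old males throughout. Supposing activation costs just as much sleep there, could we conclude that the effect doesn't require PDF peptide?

Heat itself disturbs sleep, but your warmed parental controls cover that.

You're arguing from an effect that survives a removal, which misleads whenever the tool misses some cells. In freshly injured mouse hearts, for instance, a reporter overlooks most activated fibroblasts, probably through lag, so discarding fluorescent cells leaves plenty behind. In flies, one Cry-GAL80 copy leaves your driver active in the PDF-positive small ventrolateral neurons, although they contain CRY, probably because there is too little repressor.

Such escape needs a tool that must succeed separately in each cell. Your null is inherited, so no neuron has a working Pdf gene. Compare each activated group with its own controls as planned. If the sleep loss persists, conclude that it doesn't require PDF peptide.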